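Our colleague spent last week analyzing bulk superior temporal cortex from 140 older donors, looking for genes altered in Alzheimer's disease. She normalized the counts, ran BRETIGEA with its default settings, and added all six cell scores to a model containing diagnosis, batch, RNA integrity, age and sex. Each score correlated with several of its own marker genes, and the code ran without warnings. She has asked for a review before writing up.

Using every score the package offers is the natural first move, but the oligodendrocyte progenitor (OPC) term probably should go. In this tissue, OPC markers usually correlate with one another at around 0.1, whereas the other panels reach about 0.4–0.8. The resulting score changes with marker choice, yet the software still produces it. Her check cannot expose this, because a score is bound to resemble some of the genes it was built from.

We request two replacement checks. She should tabulate the median Pearson correlation across donors for all pairs of each type's top 100 markers. She should also generate 100 sets of estimates, each using a random 50 of the top 500 markers (25 of 250 for OPCs), and report the correlations between sets.

Types with medians near 0.1 and inconsistent estimates should be removed, bearing in mind that this is no firm threshold. We expect the refitted model to retain neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. The effect of an OPC covariate on gene lists is not established, so she should compare both fits before describing its impact.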